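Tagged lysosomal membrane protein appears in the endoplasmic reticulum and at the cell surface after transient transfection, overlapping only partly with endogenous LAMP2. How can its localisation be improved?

Lower the expression first, because excess protein backs up in the ER and saturates lysosomal sorting, spilling onto the surface. Use a fifth to a tenth of the DNA, topped up with empty vector, and image dim cells at 48 hours. If that isn't enough:

- Check the tag position. LAMP-type tyrosine motifs work best at the extreme C terminus, so move the tag to the luminal side, after the signal peptide.
- Use a monomeric, acid-tolerant tag such as mCherry, since luminal GFP is quenched in live lysosomes.
- Make a stable line with a weak or inducible promoter, or tag the endogenous gene.
- Coexpress any required partner, such as OSTM1 for ClC-7.

A four-hour cycloheximide chase helps distinguish protein in transit, which clears from the ER, from misfolded protein, which fails to reach lysosomes.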